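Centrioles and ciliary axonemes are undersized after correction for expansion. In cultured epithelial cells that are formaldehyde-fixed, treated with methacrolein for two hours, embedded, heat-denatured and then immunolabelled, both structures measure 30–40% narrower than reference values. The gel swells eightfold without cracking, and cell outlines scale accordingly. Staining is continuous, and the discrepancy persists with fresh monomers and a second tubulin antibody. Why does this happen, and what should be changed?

Most likely, two hours of methacrolein is too long. It probably overfixes these dense structures, holding them together while the cell expands around them. A 30–40% deficit implies only about fivefold local expansion. Formaldehyde crosslinks that survive denaturation may contribute. I would change the following, in order:

1. Shorten the anchoring. Use 0.1% methacrolein for 7–10 minutes at 37 °C, then wash promptly in PBS before embedding. The window is narrow, and even 20 minutes can restrict centriole expansion. Alternatively, substitute 1.4% formaldehyde with 2% acrylamide for 3–5 hours at 37 °C.
2. Reduce crosslinking. Use methanol at −20 °C for 5 minutes, or anchor unfixed cells if you only need centrioles. If cilia preserve poorly, try a brief fixation in 2% formaldehyde, or cryofixation.
3. Adjust denaturation. Use 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, for 90 minutes at 85 °C. Preheat the buffer and check that your gel tolerates it.

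The best timing may differ for axonemes or your fixation, so compare 3, 7, 10 and 20 minutes, choosing the time at which local expansion matches the gel's. If all remain narrow, compare formaldehyde and methanol coverslips, splitting each gel between current and adjusted denaturation. Measure each piece's expansion at imaging, and fall back on standard U-ExM (denatured at pH 9 and 95 °C), which is well validated for centrioles, if none recovers.

Check that your width definition matches the reference, too. Peak-to-peak tubulin diameters are smaller than the outer diameters from electron microscopy, roughly 200 nm for axonemes and 230–250 nm for centrioles, which could explain part of the gap.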